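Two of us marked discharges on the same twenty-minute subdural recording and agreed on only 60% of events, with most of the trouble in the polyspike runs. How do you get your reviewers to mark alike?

The most effective step is a written rule for what counts as one event, followed by a calibration session. Trouble in polyspike runs usually means that one person marks every spike while the other marks the burst. Agreement of 60% is unremarkable for a first pass.

I'd mark each run once, with an onset at the first spike and an offset at the end of the last, excluding the slow wave. Start a new event only after a fixed gap. Something like 300 to 500 ms is a reasonable starting convention, and sharing the value matters more than which you choose.

You can test this on your existing marks. Merge each reviewer's marks using that gap, then count a match when runs overlap or isolated spikes fall within about 100 ms. If agreement jumps, the problem was counting. If you find the same runs but disagree on their edges, define onset on the earliest involved channel. If one of you still has many extra events, your thresholds differ, so agree on minimum criteria, such as a sharp transient at least twice the background amplitude. Use identical montage, filters, gain and time base throughout.

Then spend an hour on 30 to 50 disputed events and save screenshots of accepted, rejected and borderline examples as a reference sheet. Retest independently on ten fresh minutes, ideally including another patient, because the segment you discussed will flatter you. Score twice the matches divided by the sum of both reviewers' marks, separately for spikes and runs. About 80% is a sensible working target. Kappa is awkward here because it depends on how you count the empty stretches.

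If you stall below that, have a third reader adjudicate, or let a sensitive detector propose candidates that you both classify, which removes most timing disputes. Give yourselves an "uncertain" label as well, so you can run the analysis with and without doubtful events and see whether the disagreement matters.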